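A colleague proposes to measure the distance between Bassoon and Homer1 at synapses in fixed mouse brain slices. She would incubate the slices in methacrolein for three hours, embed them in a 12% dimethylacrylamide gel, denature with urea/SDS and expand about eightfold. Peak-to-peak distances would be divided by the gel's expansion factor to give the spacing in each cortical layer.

The final division needs checking. In certain cultured human cells, this preparation leaves centrioles a third smaller than 7–10 minutes of anchoring does. Synapses may or may not share that response.

She should anchor one slice for 8 minutes in 0.1% methacrolein at 37 °C before gelation, alongside an otherwise identical three-hour slice. In both, she should compare the scaled spacing with an established value from unexpanded super-resolution imaging. If both miss, denaturation and gel recipe need attention. I recommend starting short and keeping three hours only if it matches that value.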